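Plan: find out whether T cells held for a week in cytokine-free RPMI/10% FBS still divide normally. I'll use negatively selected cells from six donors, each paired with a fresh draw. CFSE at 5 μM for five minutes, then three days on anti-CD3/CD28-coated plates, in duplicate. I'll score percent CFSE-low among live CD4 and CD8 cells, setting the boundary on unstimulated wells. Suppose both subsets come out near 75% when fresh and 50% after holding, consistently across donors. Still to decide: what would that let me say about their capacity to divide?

The ratio of divided to undivided live cells falls from 3:1 to 1:1, so any alternative explanation must supply a threefold shift.

Death is the first candidate. A week without cytokines may kill a substantial fraction, but cells lost before stimulation simply restrict the conclusion to survivors, provided equal live numbers are plated. After stimulation, death that affects divided and undivided cells equally leaves the percentage unchanged. Loss of fragile, undivided held cells would raise it, hiding a defect. Creating the whole difference would require an extra loss of roughly two-thirds of the divided cells while sparing undivided ones. Selective death could contribute, but is unlikely to explain everything in both subsets, and would itself represent impaired expansion.

Timing matters to the size of the claim. First division takes roughly 36 to 48 hours and later ones roughly 12 hours, so day three allows only a few rounds. This will not exhaust the CFSE range, but descendants are counted repeatedly. Assuming three divisions per responder, 75% and 50% correspond to about 27% and 11% of starting cells. A delay of roughly 20 hours could produce the same gap with no change in the fraction eventually responding.

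The result would support saying that surviving held CD4 and CD8 cells can still divide, but proliferate less than fresh cells over three days of CD3/CD28 stimulation. It would not mean that a third had lost the ability. Generation analysis, absolute live counts and a day-five reading would distinguish slower entry, fewer responders and poorer survival.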